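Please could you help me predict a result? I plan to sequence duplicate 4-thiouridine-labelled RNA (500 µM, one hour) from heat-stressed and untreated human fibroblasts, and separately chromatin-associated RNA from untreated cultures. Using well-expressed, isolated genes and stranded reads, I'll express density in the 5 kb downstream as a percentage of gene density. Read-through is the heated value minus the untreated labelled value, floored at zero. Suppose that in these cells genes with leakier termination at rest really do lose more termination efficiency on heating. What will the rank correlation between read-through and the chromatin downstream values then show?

The labelled measurement reflects RNA made during the hour that survives until harvest. Its downstream percentage rises when more polymerases continue past the gene, and subtracting the untreated value isolates the heat-induced increase. The chromatin measurement reflects nascent and retained RNA at rest, so leakier genes should have higher downstream values there. Isolated genes and stranded reads largely remove neighbouring transcription as a rival source.

One concern is that subtracting a baseline can manufacture a correlation. Comparing read-through with the same untreated labelled values would put shared noise on both axes and bias the result negatively. The chromatin RNA is measured separately, so that coupling is absent. Real baseline leakage is still subtracted, but the supposition is that leakier genes deteriorate more, so their differences remain larger. Reversal would require something like a ceiling, which is unlikely when resting leakage is small for most genes. Flooring at zero ties the weak responders and mainly costs resolution.

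Another concern is that chromatin signal includes ordinary polymerase travel beyond the poly(A) site, and both assays depend on downstream RNA stability. These factors add gene-specific scatter, and shared ones could contribute some positive association. If heating added the same amount of leakage to every gene, the correlation would be near zero apart from those shared influences. If it multiplied every baseline by the same factor, the correlation would be positive, because leakier genes would gain more percentage points. This limits the mechanistic interpretation, but does not oppose the predicted direction.

The rank correlation should therefore be positive, probably moderate and well short of one, although its size cannot be calculated from the information given. Genes with more downstream chromatin RNA at rest will tend to show more heat-induced read-through, measured as an absolute increase.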